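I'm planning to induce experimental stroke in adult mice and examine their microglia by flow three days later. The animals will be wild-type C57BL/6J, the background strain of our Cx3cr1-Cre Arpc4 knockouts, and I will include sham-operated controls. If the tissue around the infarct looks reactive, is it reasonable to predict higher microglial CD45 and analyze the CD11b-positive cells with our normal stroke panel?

Leave room in your gate for CD45 to increase, because it does rise on microglia after stroke in otherwise normal mice. Reactive microglia that stay CD45-low and split by CD11b occur in adults that lost Arpc4 developmentally through Cx3cr1-Cre. Your wild-type animals have that gene intact.

Select live, single CD45-positive, CD11b-positive cells, separate infiltrating monocytes and neutrophils with your usual markers, and compare each mouse's median microglial CD45 between the stroke and sham groups. Keep your prediction and run the normal panel.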